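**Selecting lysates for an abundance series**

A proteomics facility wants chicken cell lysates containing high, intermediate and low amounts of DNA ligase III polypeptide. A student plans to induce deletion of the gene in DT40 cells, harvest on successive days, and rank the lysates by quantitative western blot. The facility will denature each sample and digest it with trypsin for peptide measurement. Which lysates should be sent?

Band intensity is the appropriate guide. It misleads when taken as evidence of working enzyme: after conditional deletion in chicken cells, extract ligation collapses before the band fades. That finding varies between laboratories, so anyone timing a repair experiment should compare both readouts in the same extracts. These lysates, however, are destined for digestion, and an inactive molecule supplies peptides just as an active one does. The quantity requested is the one a western measures. Rank the lysates by normalized band intensity and send the strongest, an intermediate one and the weakest.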